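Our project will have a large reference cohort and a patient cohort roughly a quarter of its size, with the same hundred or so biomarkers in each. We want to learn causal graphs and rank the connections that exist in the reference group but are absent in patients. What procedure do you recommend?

Keep both cohorts whole. Resample each with replacement many times, fit the graphs, and sort connections by reference frequency minus patient frequency. Cutting the reference cohort to match sounds safer, but offers no AUROC advantage for its unique edges. Matching belongs to the opposite search, for patient-only edges. Weak shared connections can still rank high. Support comes from sparse linear Gaussian networks and artificially modified biomedical data, and stops short of naturally different cohorts, so simulate your design under both schemes. Stay with full-size bootstrapping unless it loses there.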